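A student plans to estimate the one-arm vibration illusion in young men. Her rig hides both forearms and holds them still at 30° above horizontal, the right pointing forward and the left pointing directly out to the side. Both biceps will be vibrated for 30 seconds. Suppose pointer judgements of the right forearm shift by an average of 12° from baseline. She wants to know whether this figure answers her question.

1. When does vibrating the second biceps distort such a reading?

It does so when the hidden, still forearms are parallel. The judged arm's illusion then loses about 2–3°, roughly a fifth, even with a pointer.

2. Which detail settles this case?

Her left forearm already points outward, perpendicular to the right at equal elevation. That posture removes most of its influence.

3. What should she report?

The reading is a good approximation of the one-arm illusion, so she should keep the rig and report 12° without adjustment.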